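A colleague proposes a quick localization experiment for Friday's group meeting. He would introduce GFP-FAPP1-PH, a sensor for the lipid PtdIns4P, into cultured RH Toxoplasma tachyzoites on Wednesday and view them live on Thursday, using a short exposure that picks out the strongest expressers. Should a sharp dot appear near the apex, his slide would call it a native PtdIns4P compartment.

His exposure selects the least trustworthy cells. Plentiful FAPP1-PH often builds such a dot in RH tachyzoites, out of little vesicles filled with dense granule secretory proteins. Before writing the caption, he should stain a parallel dish at 24 hours for one of those proteins, GRA3, and tally clusters in that channel across strong, weak and untransfected vacuoles, about 50 of each. If the tally rises with expression, he should call the dot probe-induced and present live, weakly expressing parasites from the range with normal GRA3 staining.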